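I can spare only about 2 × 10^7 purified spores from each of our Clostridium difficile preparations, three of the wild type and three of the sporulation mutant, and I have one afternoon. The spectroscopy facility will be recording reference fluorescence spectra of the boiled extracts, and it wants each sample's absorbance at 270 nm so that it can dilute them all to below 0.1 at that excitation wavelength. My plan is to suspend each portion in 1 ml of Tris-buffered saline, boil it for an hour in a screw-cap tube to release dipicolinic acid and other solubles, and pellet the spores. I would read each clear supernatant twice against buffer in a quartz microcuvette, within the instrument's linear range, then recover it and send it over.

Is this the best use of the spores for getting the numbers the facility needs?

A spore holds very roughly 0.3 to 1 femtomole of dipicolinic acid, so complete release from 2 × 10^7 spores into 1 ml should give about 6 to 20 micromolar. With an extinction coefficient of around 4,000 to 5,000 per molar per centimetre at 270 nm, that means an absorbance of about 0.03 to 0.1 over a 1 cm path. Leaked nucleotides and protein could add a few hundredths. That last figure is only a guess, however, and a sporulation mutant need not share the wild type's background. Its extract could read higher or lower whatever its dipicolinic acid content, so each preparation needs its own measurement.

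Would an unknown background spoil the numbers? It would if you were using them to compare dipicolinic acid between strains, which would call for unboiled controls and a specific assay. But the facility wants to limit how much excitation light each extract absorbs, and every dissolved absorber contributes to that. Total absorbance against buffer is exactly the quantity it needs, and subtracting the background could leave a sample too concentrated. A very low reading is just as usable, since it means that no dilution is required.

Pelleting removes the spores that would scatter light, the blank covers the buffer, and you recover the very liquid that you measured. Six samples fit comfortably into an afternoon. Go ahead as planned, boiling each whole portion and reading its clear supernatant against buffer.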